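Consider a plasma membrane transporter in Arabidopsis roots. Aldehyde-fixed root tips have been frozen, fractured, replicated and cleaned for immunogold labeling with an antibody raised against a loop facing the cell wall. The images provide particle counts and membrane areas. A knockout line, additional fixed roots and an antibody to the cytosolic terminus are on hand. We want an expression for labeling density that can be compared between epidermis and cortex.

A gold particle reports where an antibody bound in the processed specimen, which need not be where its immunogen lies on a diagram. Fracturing splits the membrane into a protoplasmic (P) half and an exoplasmic (E) half. Cytoplasmic epitopes normally label the P-face and external epitopes the E-face. However, K57/1, raised against an extracellular Kv4.2 loop, specifically labels the P-face in aldehyde-fixed rodent brain. This isolated, qualitative exception predicts nothing about roots, but it means the face should be treated as an unknown.

On either face f, the expected count over area A(f) combines specific density S(f) and background B(f):

N(f) = A(f) × [S(f) + B(f)].

Identically processed knockout tissue lacks the specific term, so we estimate:

S(f) = wild-type N(f)/A(f) − knockout N(f)/A(f).

Measuring only S(E) silently assumes that S(P) is negligible. If the reverse holds, the answer approaches zero however abundant the transporter is, and more E-face images cannot repair it. The procedure follows from this.

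1. Take your initial expectation from the same antibody in similarly fixed roots, where such observations exist.
2. Estimate S on both faces, identifying equivalent cells in both genotypes, ideally with an independent marker.
3. Repeat with the cytosolic-terminus antibody, comparing face and distribution.
4. Run a permeabilized tissue pilot with both antibodies, so that internal sites are accessible. Score gold on both sides of membranes cut squarely, or identify the compartment with peroxidase. Sections and replicas have different weaknesses, so agreement argues against positional error.
5. Accept unexpected P-face labeling when it disappears in the knockout and follows the second antibody.
6. Compare epidermis and cortex using S on the established face. For double labeling on opposite faces, use matched complementary replicas.

The subtraction establishes dependence on the transporter. It identifies neither the bound epitope nor the native topology, so diagram the predicted epitope and observed label separately.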